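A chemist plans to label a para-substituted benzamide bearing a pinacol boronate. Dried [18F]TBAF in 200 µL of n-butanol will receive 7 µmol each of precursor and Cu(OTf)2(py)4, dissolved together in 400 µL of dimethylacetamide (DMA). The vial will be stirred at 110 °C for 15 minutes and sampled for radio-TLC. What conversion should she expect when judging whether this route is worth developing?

Steric hindrance, the first concern with most new boronates, can be dismissed because both positions beside the boron are free.

Less conspicuous is that the mediator never spends time with one reactant in the absence of the other. Wherever a reaction benefits from an intermediate made by two components, the mixing sequence may decide how much of that intermediate is ready when heating starts.

In this case the copper arrives already mixed with boronate, so it has no time alone with fluoride. The helpful intermediate is probably a copper–fluoride complex that eases transmetalation. She should anticipate middling conversion, perhaps 40% where about 80% might be possible, although the evidence for that gap comes from a single substrate. She could easily conclude that a good route demands too much precursor.

At this loading, stirring copper with fluoride beforehand can roughly double conversion. She should make two solutions, with the copper complex in 100 µL of DMA and the boronate in 300 µL. The copper goes into the fluoride first, for 5 minutes of stirring at room temperature, followed by the boronate and then the heat. Replicate runs with and without this step will measure the gain for her benzamide, and should precede any increase in loading.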